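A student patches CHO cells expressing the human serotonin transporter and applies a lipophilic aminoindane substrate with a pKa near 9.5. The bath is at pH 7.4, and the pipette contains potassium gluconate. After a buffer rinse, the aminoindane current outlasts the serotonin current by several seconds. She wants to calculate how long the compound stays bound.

**What should she change first?**
She should record both substrates at pH 5.5, cutting the membrane-permeant neutral fraction about 80-fold.

**Why is rinsing still inadequate?**
Some amine still enters, leaks out and rebinds. She should switch within 100 ms into 100 µM cocaine at pH 5.5 and compare exponential decays.

**What if the difference disappears?**
Then rebinding explained it, and neither off-rate is resolved, because the transporter's return limits both decays. Findings differ among labs, so she should verify the effect with paired buffer and cocaine rinses.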